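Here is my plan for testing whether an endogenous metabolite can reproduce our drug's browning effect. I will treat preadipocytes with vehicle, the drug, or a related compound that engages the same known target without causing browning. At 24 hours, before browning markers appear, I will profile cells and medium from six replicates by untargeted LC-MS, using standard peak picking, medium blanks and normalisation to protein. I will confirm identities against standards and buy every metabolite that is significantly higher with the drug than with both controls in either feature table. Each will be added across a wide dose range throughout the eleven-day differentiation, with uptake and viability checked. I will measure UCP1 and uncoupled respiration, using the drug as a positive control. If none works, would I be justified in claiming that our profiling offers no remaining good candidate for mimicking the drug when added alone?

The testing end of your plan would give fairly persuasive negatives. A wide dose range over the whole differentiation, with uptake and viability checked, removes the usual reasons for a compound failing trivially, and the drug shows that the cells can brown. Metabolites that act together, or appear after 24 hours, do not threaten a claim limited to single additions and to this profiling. What does threaten it is a candidate that the profiling records but your buying rule rejects. You buy only what goes up, so how would a secreted signal look? If the drug made cells release it faster than they replaced it, its level inside would fall. Outside, it would be diluted into a far larger volume and might never reach the peak-picking threshold. It would appear as a decrease in one table and be absent from the other, yet adding it to the medium could reproduce just what the drug does.

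Many decreases will merely reflect consumption or reduced synthesis. Still, it has been found experimentally that a metabolite which falls in cells can be active when added, though the evidence is slender and export is an inferred explanation.

So the claim would not be justified. Shortlist metabolites that differ from both controls in either direction, favouring those for which the inactive compound resembles vehicle. Integrate each in the raw medium data by mass and retention time without an intensity threshold, promoting any that rise there but keeping the undetectable ones. Put those decreases through your dose series before calling the profiling exhausted.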